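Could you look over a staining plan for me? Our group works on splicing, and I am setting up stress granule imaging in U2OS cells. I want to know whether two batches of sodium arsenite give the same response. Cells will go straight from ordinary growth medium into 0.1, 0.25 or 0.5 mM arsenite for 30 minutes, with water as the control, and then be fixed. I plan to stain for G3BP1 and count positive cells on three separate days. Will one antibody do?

Yes, G3BP1 alone will do.

More is needed when cells receive something that disturbs splicing, transcription or mRNA export. Isoginkgetin, for example, nearly abolishes arsenite-induced granules in U2OS cells, while madrasin produces G3BP1 puncta that are not canonical stress granules. Work with such drugs calls for stressed and unstressed arms, plus tests to identify any puncta the drug produces.

Your cells go directly from growth medium into arsenite. That is a well-characterized inducer acting on otherwise untreated cells, so you can count the G3BP1 foci as stress granules.

Seed all wells at the same density, and run both batches and the water control side by side each day. Fix at exactly 30 minutes, then stain and image everything with the same settings. Define a positive cell before you start scoring, and record both the percentage of positive cells and the granule area per cell. Treat each day as one replicate.

Go ahead with the single stain, and compare the batches across all three doses.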